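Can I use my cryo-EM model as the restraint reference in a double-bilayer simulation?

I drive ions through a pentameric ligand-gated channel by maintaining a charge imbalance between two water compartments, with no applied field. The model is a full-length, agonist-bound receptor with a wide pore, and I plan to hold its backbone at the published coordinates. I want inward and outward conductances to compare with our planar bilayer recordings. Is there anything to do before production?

Yes, let it relax first. Even with an open pore, the extracellular entry routes between subunits may be constricted. Freezing them can cut inward current severalfold and create false rectification, however you generate the voltage.

Simulate for about 1 µs without backbone restraints or charge imbalance, keeping the agonist weakly tethered. Pick at least two late snapshots with hydrated pores and typical side openings. Restrain each backbone to its own snapshot, then impose the imbalance. Evidence for this remedy is limited, so check both current directions against your recordings.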